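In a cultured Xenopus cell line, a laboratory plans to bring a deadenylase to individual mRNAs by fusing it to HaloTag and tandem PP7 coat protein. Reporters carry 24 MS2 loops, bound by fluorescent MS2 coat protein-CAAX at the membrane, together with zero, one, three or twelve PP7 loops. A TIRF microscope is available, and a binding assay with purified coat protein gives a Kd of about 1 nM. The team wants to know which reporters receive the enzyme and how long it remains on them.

**1. What should the team expect at a single loop?**

They should expect brief, recurring visits. Although the Kd suggests minutes, the coat protein's mean dwell in U2OS cells is about 3.6 s. Imaging every 10–15 s misses most visits, bridging gaps combines different molecules, and requiring continuous overlap discards working reporters. The reason for the rapid exchange is unknown, so this fusion in frog cells must be measured afresh.

**2. How is recruitment scored?**

Label with about 100 nM bright far-red Halo ligand. Every 2 s for 5 min, expose the protein channel for 500 ms, which blurs free molecules, and the RNA channel for 300 ms. Mark an mRNA positive if it colocalises for 8 s or more at least once. Calculate positive fractions in cells with more than 15 mRNAs.

As rough guides, expect almost none without loops, half with one, four-fifths with three and nearly all with twelve. These describe how many RNAs are visited and say nothing direct about time occupied. Some reporters may never bind, possibly through misfolding.

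**3. How is dwell measured and verified?**

Run a separate experiment with the one-loop reporter, since visits overlap on arrays, and take its spot intensity as the single-molecule standard. Use about 1 nM ligand and 100 ms exposures. Start with frames 0.3 s apart, then adjust to τ/10 or shorter, where τ is the pilot's mean dwell.

Segment traces into on and off states with minimal bridging. Fit the on times to an exponential, allowing for undetectably short visits and truncated tracks. Omit the 8 s rule, which keeps only exp(−8/τ) of visits, about 11% at 3.6 s. Off times depend on free protein and labelling, so they do not directly give affinity.

Finally, vary laser power severalfold and test a loop with roughly tenfold weaker affinity. If power matters little, the mutant shortens visits and the RNA stays visible, interpret disappearance as dissociation. A small photophysical contribution may remain.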